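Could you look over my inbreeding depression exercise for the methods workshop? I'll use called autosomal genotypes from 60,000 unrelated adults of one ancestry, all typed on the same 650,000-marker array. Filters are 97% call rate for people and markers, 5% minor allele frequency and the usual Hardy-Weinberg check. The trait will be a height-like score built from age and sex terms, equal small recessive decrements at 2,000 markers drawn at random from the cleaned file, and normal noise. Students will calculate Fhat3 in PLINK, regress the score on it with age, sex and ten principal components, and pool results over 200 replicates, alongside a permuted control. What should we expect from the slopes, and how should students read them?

Expect negative slopes centred close to a value students can calculate. If each minor-allele homozygote loses d, inbreeding raises its frequency by Fpq, so the slope is minus d times the sum of pq over the causal markers. With average pq around 0.18, that is roughly −360d per unit of F.

The narrow spread of inbreeding in unrelated adults might seem to threaten power, since the standard deviation of Fhat3 may be only 0.005. With 60,000 people, however, the standard error is about 0.8 trait standard deviations per unit of F. Your 2,000 loci give a genetic standard deviation near 12d, so if noise contributes equal variance, the slope is about −21 in the same units. These figures are rough, but considerably more noise would still leave a clear signal.

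Bias would be a risk if the causal variants differed systematically in frequency or linkage disequilibrium from the markers used for Fhat3. Yours are drawn at random from that very file, so they match on average. Their inclusion in Fhat3 is harmless for the same reason, and they make up well under 1% of it. The Hardy-Weinberg filter should remove little real signal, because such slight inbreeding barely shifts any single marker. Missingness of at most 3% should have only a small effect, and you have simulated no environmental link to ancestry that could confound the regression.

Run it as designed. Students should find the mean slope near the calculated value and the permuted slopes around zero, with about 5% nominally significant. They should read the slope per 0.01 of F, about a fifth of a standard deviation in my example, since F of one lies far outside the data. The spread across replicates describes simulation uncertainty within this one cohort.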